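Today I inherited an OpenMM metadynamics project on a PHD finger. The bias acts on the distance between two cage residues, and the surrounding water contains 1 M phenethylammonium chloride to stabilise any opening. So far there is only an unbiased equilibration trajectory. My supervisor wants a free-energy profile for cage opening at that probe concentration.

Biasing the cage will not help if my probes are tied up in stacks, which even cationic aromatics can form. I should first measure cluster lifetimes and the centroid pair distribution. Persistent stacks with a pronounced 3.5–6 Å peak would call for neutral virtual sites at the ring centres. A CustomNonbondedForce restricted to those sites can apply ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 1.2 nm and ε = 0.0004184 kJ/mol. These values are provisional for this probe, so I will verify uniform mixing before depositing any bias.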